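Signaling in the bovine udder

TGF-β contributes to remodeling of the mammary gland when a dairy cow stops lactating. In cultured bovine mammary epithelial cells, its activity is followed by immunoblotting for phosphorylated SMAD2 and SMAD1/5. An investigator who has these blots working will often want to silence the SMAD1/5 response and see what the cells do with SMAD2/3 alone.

This calls for two inhibitors. At 1 µM, LDN-193189 stops BMP signaling but merely weakens SMAD1/5 phosphorylation driven by TGF-β, perhaps because inhibited ACVR1 still offers these proteins to TGFBR1. Supplement it with 0.125–0.25 µM SB-431542, far below the 10 µM that also blocks SMAD2. These amounts come from a few human and mouse lines, so titrate them in bovine cells. Sample at the signal's peak, usually around an hour, and keep the smallest SB-431542 addition that restores resting phospho-SMAD1/5 while leaving phospho-SMAD2 almost intact.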